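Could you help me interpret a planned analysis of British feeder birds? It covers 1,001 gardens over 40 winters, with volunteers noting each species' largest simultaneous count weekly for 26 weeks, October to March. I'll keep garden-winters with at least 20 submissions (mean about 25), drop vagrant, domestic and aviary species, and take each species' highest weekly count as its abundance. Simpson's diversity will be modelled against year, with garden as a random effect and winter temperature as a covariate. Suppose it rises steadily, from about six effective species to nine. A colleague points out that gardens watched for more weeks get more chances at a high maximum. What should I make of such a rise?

The colleague's mechanism is real, since a maximum can only stay level or rise as weeks are added. Its size is tightly limited here, however. Every retained garden-winter has 20 to 26 weeks, and a mean of about 25 means that most are nearly complete. Even at the extreme, 20 randomly placed weeks would include a species' peak week at least 77% of the time, and the next highest count would usually be close when they did not.

Simpson's diversity further dampens the effect. It depends on proportions, so a similar proportional increase in all maxima cancels, and an extra rare visitor carries little weight. To create the trend, effort would have to climb steadily over the decades, and a few extra weeks would have to raise diversity by 50%. With the mean already so close to the ceiling, that is implausible. Adding submission count as a covariate, or refitting on complete winters, should leave the slope almost unchanged.

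A second possibility is that gardens joining later were richer than those leaving. The garden random effect handles much of this, though imperfectly if garden quality tracks joining date. Recruitment would have to shift strongly and persistently to supply three effective species, and nothing described suggests that. The within-garden year slope would provide a direct check.

The rise is best read as a real increase in the diversity of birds using these feeders, from the equivalent of about six equally common species to nine. It could reflect more species visiting in appreciable numbers, less dominance by a few, or both. Unequal numbers of weeks are not a credible explanation, although the analysis alone does not identify the ecological cause.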